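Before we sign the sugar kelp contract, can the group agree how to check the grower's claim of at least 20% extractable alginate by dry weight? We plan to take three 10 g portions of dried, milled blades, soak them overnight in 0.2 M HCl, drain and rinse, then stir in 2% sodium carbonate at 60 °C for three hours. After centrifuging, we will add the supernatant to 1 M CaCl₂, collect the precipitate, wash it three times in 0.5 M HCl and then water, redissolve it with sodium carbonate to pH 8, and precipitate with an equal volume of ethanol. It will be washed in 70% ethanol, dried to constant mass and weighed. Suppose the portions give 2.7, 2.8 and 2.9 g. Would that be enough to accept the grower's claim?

The portions indicate yields of 27 to 29%, against a requirement of 2.0 g each. Even the lowest would fail only if more than 0.7 g, about 26% of its mass, were something other than alginate. Agreement among replicates cannot exclude a shared contaminant, so the question is whether any could be that large.

Calcium carbonate is the strongest candidate, because the carbonate extract meets excess calcium and could precipitate grams of it. However, three washes in 0.5 M HCl dissolve it and convert the calcium alginate to insoluble alginic acid. The water wash then removes most of the acid and salts. Carbonate is added again, but only to pH 8, and the resulting bicarbonate and any chloride should largely remain in the aqueous ethanol or leave in the wash.

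Laminarin, mannitol and fucoidan are abundant enough in kelp to matter, but the acid soak removes much of them, and the remainder mostly stays dissolved during calcium precipitation. Cellulose leaves at centrifugation. Some protein and phenolics may persist, but typically at several percent of the product. Drying to constant mass leaves little water, while moisture in the starting blades and losses during handling would both understate the yield.

The product is weighed as sodium alginate, the usual commercial basis. Even if the contract meant alginic acid, the residue mass ratio of 176 to 198 converts 2.7 g to 2.4 g. Allowing a further, assumed 10% for impurities and retained water still leaves 2.16 g, above the threshold.

Those results would therefore be enough to accept the claim for the material sampled, with high confidence and no change to the procedure.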